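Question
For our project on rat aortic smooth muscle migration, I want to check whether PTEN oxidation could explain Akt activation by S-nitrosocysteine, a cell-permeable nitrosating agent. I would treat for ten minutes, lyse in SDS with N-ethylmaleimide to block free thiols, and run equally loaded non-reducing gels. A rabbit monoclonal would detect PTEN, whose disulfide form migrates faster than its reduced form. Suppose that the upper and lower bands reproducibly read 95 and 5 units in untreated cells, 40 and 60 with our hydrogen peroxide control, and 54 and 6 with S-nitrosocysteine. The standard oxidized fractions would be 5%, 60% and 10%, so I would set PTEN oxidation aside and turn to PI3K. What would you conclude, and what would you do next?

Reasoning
Your fractions are calculated correctly, but they assume that the two bands contain all the PTEN, so it is worth adding them up. Untreated cells give 100 units, peroxide gives 100, and S-nitrosocysteine gives only 60. The reduced band has lost 41 units while the faster band has gained just one. Your 10% therefore describes only the PTEN that you can still see.

Uneven loading or random transfer variation is a poor explanation, because loading is equal and the result repeats. Oxidation during lysis should be limited by N-ethylmaleimide, and your untreated sample shows little. Poor recognition of the usual disulfide form also fails, since the peroxide lane retains its full signal. Degradation or loss into insoluble material remains possible, although losing 40% of a normally stable protein within ten minutes would be surprising, and SDS should extract most of it.

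That leaves PTEN that runs elsewhere or is no longer recognized. Nitrosated cysteines can go on to form disulfides with other proteins, which would scatter PTEN into slower bands or a smear on a non-reducing gel. A modification might also mask the monoclonal's epitope. I favor disulfide-linked complexes, but these numbers do not establish them. If all the missing material is oxidized, the affected fraction would be about 46%, much closer to your peroxide control. Simple S-nitrosylation also causes no useful mobility shift, so even the upper band need not be active enzyme.

I am confident that you cannot yet set PTEN aside. Next, split the same blocked lysates, run them with and without DTT, and blot the entire lanes, including the top of the gel. If reduction restores the S-nitrosocysteine total to about 100, the missing PTEN was hidden by a reversible thiol modification, and slower species that collapse would point to complexes. If it stays near 60, protein loss or an irreversible epitope change becomes more likely. Recovery would keep PTEN a serious candidate without proving that it activates Akt, so do this before turning to PI3K.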